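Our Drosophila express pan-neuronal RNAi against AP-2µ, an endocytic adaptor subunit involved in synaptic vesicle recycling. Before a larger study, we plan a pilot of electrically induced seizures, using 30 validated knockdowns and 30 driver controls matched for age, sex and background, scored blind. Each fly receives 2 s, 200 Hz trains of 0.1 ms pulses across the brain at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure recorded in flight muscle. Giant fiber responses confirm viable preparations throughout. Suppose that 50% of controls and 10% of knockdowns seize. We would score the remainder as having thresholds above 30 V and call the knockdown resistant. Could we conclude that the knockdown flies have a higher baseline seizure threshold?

The observed difference would be 15 of 30 flies against 3 of 30, which is unlikely to be chance. Matching and blinding address background and scoring bias, and giant fiber responses show that the pathway to flight muscle still conducts. The remaining issue is whether failure to seize reflects the fly's condition before testing.

Each train delivers 400 pulses, driving recruited synapses to release vesicles even when no seizure follows. That membrane and its proteins must then be retrieved and rebuilt into usable vesicles, a process involving AP-2. A fly reaching 30 V has already received five trains, or 2,000 pulses, over 25 minutes.

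Five minutes may restore control synapses, but nothing stated establishes recovery in the knockdown. Early, subthreshold trains could progressively deplete its releasable vesicles, leaving central circuits unable to sustain a seizure at the higher voltages. A knockdown fly with a normal starting threshold, or even a somewhat lower one, could thus be scored as above 30 V because of the preceding stimulation.

The giant fiber check does not exclude this. That pathway transmits with a large safety margin, so it can answer test pulses while other synapses cannot support prolonged firing. Giving both groups the same sequence does not exclude it either, because the carryover is expected to depend on genotype. Stopping at the first seizure avoids refractoriness after seizures, but leaves the effects of subthreshold trains intact.

The result would therefore show fewer seizures under this ascending protocol, without establishing a higher baseline threshold. The pilot should instead give each previously unstimulated fly a single train, with separate groups of both genotypes assigned to a few voltages, including 30 V. A shift toward higher voltages in those first-train responses would support a higher baseline threshold for this stimulus.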